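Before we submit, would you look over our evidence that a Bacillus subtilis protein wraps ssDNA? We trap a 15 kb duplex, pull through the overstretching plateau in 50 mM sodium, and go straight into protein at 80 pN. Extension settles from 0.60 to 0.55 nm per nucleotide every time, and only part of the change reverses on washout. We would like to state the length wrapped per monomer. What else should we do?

Your final extension, 0.55 nm/nt, is just what bare ssDNA gives at 40 pN, half your applied force. Since you went straight into protein, the peeled complement was probably still attached. Coupling it to the loaded strand would halve the tension on each and produce your whole signal. Leave out the wrapped length for now, and proceed as follows.

First, confirm the arithmetic in your own buffer by fitting protein-free ssDNA to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Good starting values are 0.565 nm/nt for contour length L, 0.72 nm for persistence length p and 800 pN for stretch modulus S, with kT fixed at 4.11 pN·nm.

Second, set your shortening beside x(80) − x(40). Both should be about 0.05 nm/nt, making shared load the likeliest cause, although you have not seen bridges directly. This assumes one strand initially takes all the tension, which is reasonable at your salt. Higher salt can favor base-paired S-DNA, where the calculation fails.

Third, and above all, build a tether with both beads on one strand and remove the other with exonuclease. Check that it obeys the model, then repeat your exact conditions. If little shortening survives, the original effect relied on the complement.

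Fourth, rule out sparse binding on that tether. Measure koff by washout and kobs at concentration c, then compute kon = (kobs − koff)/c and occupancy c/(c + koff/kon). Given your incomplete washout, an oligomerization-deficient mutant may give cleaner rates and would show whether coupling requires oligomers. The duplex data may remain useful for rates, but agreement there says nothing about amplitudes.

Finally, look for wrapping on the single strand at several lower forces, where tension resists it less. Fit a fast release after high-force equilibration to distinguish changes in L from changes in p. Below roughly 10 pN, account for the length gained when protein disrupts secondary structure.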